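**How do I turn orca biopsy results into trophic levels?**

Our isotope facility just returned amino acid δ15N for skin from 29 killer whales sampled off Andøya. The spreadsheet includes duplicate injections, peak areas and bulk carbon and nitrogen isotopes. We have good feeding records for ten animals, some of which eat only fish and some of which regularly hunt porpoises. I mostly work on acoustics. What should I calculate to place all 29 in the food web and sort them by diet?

**Best answer**

Use proline and phenylalanine, provided they pass a check on your ten known animals:

TP = 1 + (Pro − Phe − 3.1)/4.5

You will more often see TP = 1 + (Glu − Phe − 3.4)/7.6, but expect that to put your orcas near 2, alongside grazers. Their Glu − Phe spacing increases too little per level, partly because phenylalanine itself seems to become enriched.

1. Plot the disagreement between duplicates against peak area, and drop values below the point where it starts climbing.
2. Run the check. For each known whale, weight prey trophic positions by their shares of the diet and add one. Compare that with the proline result, and abandon the estimates if they are far off. This step matters most. The formula behaves sensibly in Norwegian killer whale skin, but support comes from only a few wild populations, other labs get mixed results, and species can come out in the wrong order.
3. If it passes, calculate everyone with the same 4.5 divisor. See whether your conclusions survive using 5.5, bearing in mind that this alternative was tuned to fish-eaters after the fact.
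4. Attach SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where the s terms are your analytical SDs. Expect roughly 1.5 levels near TP 4. Compare only skin from this population, where much of the error is common to all animals.
5. Before attributing high phenylalanine to another feeding ground, regress phenylalanine plus lysine on each bulk isotope. Tight relationships point to baseline differences, while loose ones in co-occurring whales favor trophic enrichment.
6. For diet groups, cluster raw δ15N of Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser with Euclidean distance and complete linkage. Name the groups from your known whales, and treat membership as provisional.

Don't count on TP, Glu − Phe or threonine to expose an occasional porpoise meal. Even clustering sees only the recent months that skin records.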